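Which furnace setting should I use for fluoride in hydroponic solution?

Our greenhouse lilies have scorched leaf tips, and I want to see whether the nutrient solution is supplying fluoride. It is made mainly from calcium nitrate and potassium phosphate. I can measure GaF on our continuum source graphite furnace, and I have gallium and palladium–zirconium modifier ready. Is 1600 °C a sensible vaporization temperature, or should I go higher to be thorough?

Go lower, to around 1300 °C. That forms GaF efficiently, and more heat makes your fertilizer salts interfere more. By 1600 °C, previously harmless calcium can hide roughly 20% of the fluoride, probably by binding it as CaF, while phosphate adds more spurious absorption. Calibrating in water fixes neither.

Run a standard and your solution from 1000 to 1600 °C, and pick a temperature just past the strongest response. That percentage is only a thinly supported guide, so check recovery with and without each salt. If phosphate structure remains in the spectrum, dilute further.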